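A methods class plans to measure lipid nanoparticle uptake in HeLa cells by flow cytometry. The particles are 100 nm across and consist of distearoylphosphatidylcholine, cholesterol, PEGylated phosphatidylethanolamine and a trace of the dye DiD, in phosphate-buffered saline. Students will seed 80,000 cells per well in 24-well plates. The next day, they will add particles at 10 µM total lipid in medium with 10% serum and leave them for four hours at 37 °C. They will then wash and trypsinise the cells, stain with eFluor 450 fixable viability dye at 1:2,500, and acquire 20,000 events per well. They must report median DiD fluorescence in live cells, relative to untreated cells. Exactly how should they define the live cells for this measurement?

What should count as live here? The usual definition is an intact single cell with low eFluor 450 fluorescence, since the dye labels only surface amines unless the membrane is damaged. Before accepting that, I want to know whether particle treatment could make a healthy cell look dead.

Could the particles themselves react with the dye? Phosphatidylethanolamine ordinarily has a primary amine, but in the PEGylated lipid that nitrogen is tied up in the linkage to PEG. Phosphatidylcholine has an unreactive quaternary ammonium group, and cholesterol has no amine. Adsorbed serum protein should add very little compared with the cell's own surface protein.

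Could DiD push the brightest cells out of the live gate? DiD is excited by the red laser and emits in the far red, whereas eFluor 450 is excited by the violet laser and emits in the blue. Spillover should be negligible, so a gate that suits untreated cells should also suit treated ones.

Would the treatment make membranes leaky? That is unlikely with 10 µM of these lipids for four hours in serum, as there is no cationic or ionisable component. Trypsinisation is common to both groups.

Is 1:2,500 too dilute? It is weaker than the customary 1:1,000, but these are small samples, and what matters is separation between live and dead cells. Free protein could consume the dye, and a killed control would reveal inadequate staining.

How, then, should the students gate? They should exclude debris on forward and side scatter, select singlets on forward scatter area against height, and take the eFluor 450-low population as live. They should place that boundary in the gap between the populations in a mixture of live and heat-killed cells, stained like the samples in protein-free PBS, and apply it unchanged to every well. They then divide the median DiD fluorescence of all live singlets by that of untreated live singlets, without gating on DiD. I am confident this standard definition will work.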